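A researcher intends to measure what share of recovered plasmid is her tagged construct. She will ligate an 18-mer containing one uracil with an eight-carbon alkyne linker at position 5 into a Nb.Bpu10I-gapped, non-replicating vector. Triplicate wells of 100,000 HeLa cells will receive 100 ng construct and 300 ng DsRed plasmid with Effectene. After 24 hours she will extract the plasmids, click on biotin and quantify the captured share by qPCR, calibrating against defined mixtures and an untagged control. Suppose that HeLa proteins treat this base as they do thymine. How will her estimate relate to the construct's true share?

I start with whether the tag survives a day in the cells, because any construct that loses it would be counted as untagged. A uracil derivative makes me think of excision by UNG or SMUG1. But if HeLa proteins treat this base as thymine, then, paired normally with adenine, it gives repair enzymes nothing to remove. The vector does not replicate, so untagged daughter copies will not dilute it either. Incidental repair could replace that one nucleotide, but it would have to reach a sizeable fraction of the molecules within 24 hours to matter, which is unlikely in intact plasmid.

Next I consider the ligation. A remaining nick beside the insert could allow cellular enzymes to resect and replace the tagged stretch, something standards mixed in a tube would never experience. The bias could be no larger than the incompletely sealed fraction, so it should be small in an ordinary preparation confirmed to be covalently closed.

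Then there is incomplete recovery of the signal. Click labelling and capture will miss some molecules, copper can damage DNA, and a biotin adduct within the amplicon could hinder the polymerase. These losses could be substantial in raw numbers, but defined mixtures taken through the same steps experience them too, while the untagged control measures nonspecific capture. With similarly purified DNA and excess reagents, I see no reason for a large residual bias.

I therefore expect her calibrated estimate to match the construct's true share of recovered plasmid, within ordinary assay error. If the two plasmids are similar in size and are taken up and retained similarly, that will be roughly 25%, or 100 ng out of 400 ng, with an adjustment for length if they differ. The figure describes all recovered plasmid, including any that never reached the nucleus.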